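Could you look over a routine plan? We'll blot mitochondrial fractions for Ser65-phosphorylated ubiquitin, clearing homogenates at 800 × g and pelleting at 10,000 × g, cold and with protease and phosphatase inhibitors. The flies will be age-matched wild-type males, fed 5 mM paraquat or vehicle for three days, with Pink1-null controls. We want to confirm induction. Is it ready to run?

You discard material before measuring, which matters when the target leaves with it. Rinsing salt from soil minerals, for instance, also carries off some of the carbon being assayed. Untreated parkin-null flies pose that kind of problem: their swollen, marked mitochondria probably fractionate abnormally, and the accumulation needs measuring in whole-animal detergent lysate.

For your experiment to fail that way, the induced signal would have to be largely missing from the pellet. But you are giving paraquat to wild types, and that signal is readily recovered in mitochondrial fractions. Go ahead with the spins as written, load equal protein, and compare treated with vehicle lanes, using the Pink1 nulls to identify nonspecific bands.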